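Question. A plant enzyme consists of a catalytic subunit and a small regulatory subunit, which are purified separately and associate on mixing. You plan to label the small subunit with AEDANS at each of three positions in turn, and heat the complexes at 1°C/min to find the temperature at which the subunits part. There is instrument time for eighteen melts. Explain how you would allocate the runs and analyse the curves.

Model answer. Replicates are useful only once we know which feature of a curve represents separation. The probe is carried by a detachable subunit, and after detachment it will sense whatever that subunit puts around it. Since this may be more or less polar than before, the direction of a shift cannot identify the event.

Any of the three positions might therefore turn bluer on release. An analysis that accepted only red steps would dismiss that position as reporting aggregation, and could discard the very transition sought. This enzyme's behaviour is unknown, but the possibility is real: AEDANS on myosin's essential light chain can emit further to the blue when free, and its blue step on heating probably reflects release.

I would first record unheated spectra of each labelled subunit, free and bound, which uses no melts. I would then give each position six runs, three of the complex and three of the free subunit, all in one buffer. With excitation at 365 nm, I would compare raw I450/I535 curves before normalizing, so that direction and size remain visible.

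A step qualifies as probable release if it needs the complex and moves towards the free subunit's value, whether red or blue. Where free and bound spectra match, release alone cannot account for it. I would fit qualifying steps to a sigmoid, compare midpoints across positions, and seek confirmation by physical separation before quoting a dissociation temperature.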